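Find no excess of embryos lodged in a worm's fertilization pouch, and you might decide that the gene you knocked down has no role in emptying it. Hold the worms still, however, and passage may often fail. Possibly their crawling was squeezing the embryos along.

Now take lamins, which weave a lining for the nucleus. A mutant that weaves badly can still appear in the right place, because a fatty tail fastens it to the membrane. In both examples, we see the destination and assume the route.

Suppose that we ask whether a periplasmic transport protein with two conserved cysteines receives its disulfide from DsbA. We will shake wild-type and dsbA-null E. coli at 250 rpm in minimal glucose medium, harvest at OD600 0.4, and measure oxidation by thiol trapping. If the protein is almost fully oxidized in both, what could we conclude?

Once again we have disabled one mechanism and measured something that another might sustain. Where the worm had movement and the lamin its tail, these cells have abundant oxygen. Some real substrates oxidize in aerated mutants, probably directly through air, fast enough to outpace growth. We could conclude that our protein manages without DsbA in these flasks, but calling it a nonsubstrate could be wrong.

Equal shaking leaves that problem untouched. So grow both strains in completely filled, sealed 15 mL screw-cap tubes, next to an aerated pair, and acid-trap the moment you open them. Compare strains within each condition. A reproducible wild-type excess of at least 1.5-fold in disulfide label per protein makes ours a candidate, even if it appears only in the tubes.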